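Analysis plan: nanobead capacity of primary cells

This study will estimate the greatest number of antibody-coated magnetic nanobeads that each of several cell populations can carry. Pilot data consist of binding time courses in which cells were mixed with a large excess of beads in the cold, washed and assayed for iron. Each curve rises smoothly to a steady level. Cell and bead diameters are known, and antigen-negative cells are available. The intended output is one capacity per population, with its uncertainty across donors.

Conventionally, A in the fit b(t) = A(1 − exp(−kt)) is taken as capacity, yet true capacity can be two or three times higher despite an excellent fit. Unbound beads offer no assurance, because a small, strongly binding subpopulation may already be spent. Pilot values will therefore be labelled apparent plateaus at their stated doses, and capacity will be determined by replenishment.

**Loading.** Each sample will contain one million cells in 100 µL of cold PBS with BSA. It will receive a fixed dose between 70,000 and 200,000 beads per cell, calculated from the product's count per microgram. Incubation will last 30 minutes at 4°C, with gentle mixing every 10 minutes. Cells will then be pelleted at 300 × g for 10 minutes, separated from the supernatant and resuspended with fresh beads. Parallel samples will undergo one to five such cycles.

**Measurement.** Following two washes by centrifugation, iron content will be converted to beads per cell using cell-containing bead standards.

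**Primary estimate.** Capacity will be the loading beyond which additional cycles produce no increase, summarised as a mean and confidence interval across donors. Three cycles are provisionally expected to suffice. Loading that is still rising at the fifth will be reported as a lower bound. Where replenishment adds nothing, the initial plateau will be accepted.

**Controls.** Antigen-negative cells will undergo every cycle so that accumulating nonspecific binding can be subtracted. A single incubation matched for cumulative dose and duration will show whether replacement itself contributes.

**Interpretation.** The close-packing figure, 0.91 × 4R²/r² for cell radius R and bead radius r, will serve only as a rough ceiling, since reasonable assumptions change it severalfold. Support for replenishment comes from a narrow range of reagents, and the proposed variation among beads has not been measured directly. Each antibody and cell pairing will accordingly be assessed separately.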